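A nuclear stain has a simple job in automated microscopy, which is to give the computer one spot per cell. But after a high dose of the inhibitor FDI-6, many cells show no spot. We don't know why. Their bodies are still there, yet the computer reports them lost.

Or think of measuring myelin in a living brain. As a fluorescent sheath degenerates, parts become thin and dull, and a confocal microscope can show breaks there, probably for want of sensitivity. In both examples, damage makes something harder to see, and we conclude that there's less of it.

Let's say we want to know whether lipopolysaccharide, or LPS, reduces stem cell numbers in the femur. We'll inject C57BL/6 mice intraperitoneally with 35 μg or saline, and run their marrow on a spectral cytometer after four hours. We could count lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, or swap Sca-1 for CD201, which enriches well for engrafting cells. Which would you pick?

Each option equates being stained with being present, and fails if the challenge dims the stain. You may favour the swap, having heard that inflammation induces Sca-1 on progenitors. But CD201 happens to be our vanishing spot, our dull stretch of myelin. Stem cells strongly downregulate it within four hours of LPS, so you'd announce a depletion that never occurred.

Pick the Sca-1 gate. Its numbers hold steady here, although the evidence is sparse, and later times would need a pilot. Apply it identically to live single cells in both groups, with beads to get counts per femur. Keep CD201 in the panel, but report it separately, drawing its boundary from a control stained with everything else. You should then see fewer CD201⁺ cells, more CD201⁻ cells, and about the same total.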